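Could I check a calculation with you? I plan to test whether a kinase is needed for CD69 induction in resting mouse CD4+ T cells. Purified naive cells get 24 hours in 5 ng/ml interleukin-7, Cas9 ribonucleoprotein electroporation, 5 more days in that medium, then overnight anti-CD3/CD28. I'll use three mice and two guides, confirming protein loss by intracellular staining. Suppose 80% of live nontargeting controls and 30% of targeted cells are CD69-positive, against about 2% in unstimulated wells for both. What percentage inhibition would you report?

CD69 staining reports surface protein made after activation, so the first question is whether anything besides the receptor stimulus could produce it. Type I interferon, which introduced RNA can provoke, also induces CD69. However, five days have passed since electroporation, and both unstimulated groups sit at about 2%. That background is far too small to affect a 50-point gap. Interleukin-7 keeps naive cells alive without appreciably inducing CD69.

The signal could also be hidden if electroporation left the cells too unwell to respond. Your nontargeting cells have had the same treatment and reach 80%, so the procedure evidently preserves responsiveness. If the kinase were dispensable, targeted cells should also be near 80%. Damage specific to a guide would have to silence most responding live cells to explain your result, which is unlikely if both guides agree.

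Finally, the targeted population may retain some kinase, because editing is incomplete and resting cells do little to dilute existing protein. This would make you underestimate the requirement, and your intracellular stain checks it directly. If roughly a third of cells retain the protein, they could account for nearly all the remaining response. If almost none do, the requirement is partial. Co-staining for kinase and CD69 would distinguish these cases.

I would report about 64% inhibition of the induced CD69-positive fraction. Subtracting background gives 78 points for controls and 28 for targeted cells, so the calculation is 100 × (1 − 28/78) = 64.1%. The uncorrected figure is 62.5%. Calculate it for each guide against the same mouse's control, and give the fraction of kinase-negative cells alongside it. The result supports the kinase being needed for normal CD69 induction under these conditions.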